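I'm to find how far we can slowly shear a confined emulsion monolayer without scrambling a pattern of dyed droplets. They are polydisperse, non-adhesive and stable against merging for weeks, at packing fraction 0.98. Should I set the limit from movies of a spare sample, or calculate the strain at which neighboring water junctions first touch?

Coalescence is the obvious fear, but weeks of stability should cover an afternoon's work. What bothers me is treating a geometric endpoint as a safety limit. Moving a whole system slowly doesn't make each piece move slowly, and anything that lets go early eats up the margin.

My margin would be the flat contact left between two droplets. In emulsions like this, it can disappear within about 50 milliseconds while still roughly one junction width long. It needs no adhesion, and the mechanism is unknown. The calculation could therefore approve a strain that shuffles our pattern.

So I'll use the movies. I'll start by treating one junction width of flat contact as the danger point, then track many exchanges in the spare sample to find where fast collapse really begins. I'll vary frame rate and shear rate, and measure packing at the droplets' equator each time. At 0.98 a vertex simulation with a realistic cutoff is unreliable, so I'll set our limit below the strain of the earliest filmed collapses.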